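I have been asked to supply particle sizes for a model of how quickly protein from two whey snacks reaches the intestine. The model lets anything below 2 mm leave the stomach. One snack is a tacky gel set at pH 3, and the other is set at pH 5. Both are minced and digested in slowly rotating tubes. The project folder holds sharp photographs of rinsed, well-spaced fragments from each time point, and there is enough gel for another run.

My model needs the size of whatever arrives at the outlet. Tacky fragments can stay joined through slow rotation, and rinsing separates them, so these photographs could make delivery look too fast. I will pour fresh digests gently into dishes and photograph them untouched, tilting to see what travels together. Each clump counts as one object, with d = 2√(area/π). Only afterwards will I disperse and rephotograph. Since this pairing is unvalidated, I will check the area share above 2 mm against nitrogen retention in separately sieved tubes before supplying any sizes.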